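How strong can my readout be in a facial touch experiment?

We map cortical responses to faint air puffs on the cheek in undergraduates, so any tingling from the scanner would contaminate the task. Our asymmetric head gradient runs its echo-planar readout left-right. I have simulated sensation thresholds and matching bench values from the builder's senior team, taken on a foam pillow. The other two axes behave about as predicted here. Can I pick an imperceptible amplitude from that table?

Measure your readout axis first. In these coils, left-right can stimulate the nose and forehead well below bench predictions, even when the other axes behave. Its threshold grows with age and with footward placement, on the order of 20 mT/m per centimeter. Fully inserted undergraduates could therefore feel pulses that senior staff on a pillow missed.

Bring 20–30 students into the scanner with your RF coil, at your deepest placement, and read the glabella's distance from isocenter off a localizer. Find first sensation at several rise times and ask where it occurs. Repeat 2 and 4 cm farther out, because that slope is known from only one coil.

Keeping those who feel nothing, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. The median would leave half your sample tingling, so choose a small P and solve G = [logit(P) − β0 − β1τ − Σ(aₖ + bₖτ)φₖ]/β2 at full insertion. Tail estimates are uncertain, so confirm with your actual sequence.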